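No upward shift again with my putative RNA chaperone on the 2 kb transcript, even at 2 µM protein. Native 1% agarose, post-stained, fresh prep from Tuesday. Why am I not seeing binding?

My best bet is that binding is there but this gel can't show it. A 2 kb transcript is about 650 kDa, so a few small proteins barely change its mobility, and chaperones often let go during a run. In order of likelihood:

1. The RNA is too big. I'll try a labelled 50 to 150 nt fragment at 1 to 5 nM on 6% native acrylamide, titrating protein from 10 nM to 5 µM.

2. The complex dissociates. I'll bind for 20 minutes in 20 mM Tris pH 7.5, 50 mM KCl, 1 mM DTT and 5% glycerol, without competitor, then run briefly in cold 0.5x TBE.

3. The protein needs something else, such as magnesium or an unpaired region. I'll compare folded with heated, snap-cooled RNA, and try 1 mM MgCl2 throughout, omitting EDTA.

4. The prep is inactive despite being fresh. I'll spin it, remeasure the concentration and check A260/A280. Much above 0.7 suggests bound nucleic acid, calling for a 1 M salt wash or heparin column.

5. The complex runs ahead of free RNA. Small, basic chaperones like HIV-1 nucleocapsid can compact long ssDNA circles enough to speed them up, though linear RNA may just aggregate. I'll recheck your gel for a faster band or well signal. SDS and proteinase K should reverse compaction, but not degradation.

The quickest test is the short fragment alongside a known RNA binder. If only the control shifts, I'll switch to fluorescence anisotropy or UV crosslinking to catch transient binding, and test chaperone activity directly with a strand annealing assay.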